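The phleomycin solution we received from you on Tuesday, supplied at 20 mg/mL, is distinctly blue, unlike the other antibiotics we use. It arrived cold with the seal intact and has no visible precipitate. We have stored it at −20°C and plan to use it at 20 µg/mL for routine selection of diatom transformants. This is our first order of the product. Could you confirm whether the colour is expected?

Yes, the blue colour is expected. Phleomycin is supplied as a copper complex, and the bound copper makes the solution blue. A clear solution that arrived cold and sealed is fine to use, and −20°C is the correct storage temperature.

For your first use:

- Thaw it, mix gently and divide it into aliquots to avoid repeated freezing and thawing. Wear gloves, as phleomycin damages DNA.
- Add 1 mL per litre of medium for 20 µg/mL, once the agar has cooled to about 50 to 55°C.
- Use half-strength seawater medium if your diatom tolerates it, as Phaeodactylum does, because high salt reduces activity.
- Store plates in the dark at 4°C and use them within about a month.

Include a plate of untransformed cells at your usual plating density to confirm that 20 µg/mL fully suppresses your strain.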